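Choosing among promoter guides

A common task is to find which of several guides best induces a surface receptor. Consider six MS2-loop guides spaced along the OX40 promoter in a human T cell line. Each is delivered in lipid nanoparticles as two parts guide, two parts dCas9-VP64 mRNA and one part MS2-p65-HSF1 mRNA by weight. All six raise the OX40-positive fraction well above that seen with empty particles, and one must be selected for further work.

Selection must wait until the mixture is balanced. Surplus MS2-p65-HSF1 (MPH) can cause guide-independent expression, making poor guides look good, and halving its share leaves a large excess.

For total RNA mass T, begin with 0.443T dCas9-VP64, 0.0035T MPH and 0.554T guide. These proportions rest on narrow evidence and need local checking. Keeping the other RNAs constant, add separately packaged MPH at 0.1 to 100 ng per 100,000 cells, and at zero. Run targeting and scrambled MS2-loop guides side by side. Adopt the least MPH giving almost maximal separation with negligible scrambled activation, then compare all six.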